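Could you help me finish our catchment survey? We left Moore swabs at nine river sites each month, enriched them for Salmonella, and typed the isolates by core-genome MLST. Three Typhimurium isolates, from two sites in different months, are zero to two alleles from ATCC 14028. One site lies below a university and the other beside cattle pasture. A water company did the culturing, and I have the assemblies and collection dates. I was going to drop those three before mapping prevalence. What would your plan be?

Keep the three in the dataset, flagged as unresolved. Descendants of ATCC 14028 occur in rivers, animals and patients, possibly through repeated escapes that die out before diverging much. Their core genomes can be identical to laboratory stocks. Allele typing reads that same core, so it cannot separate the origins any better than SNP counting can.

1. Allow for contamination or a mix-up, a release connected with a laboratory, and circulation in the catchment.

2. Put your first effort into handling records. Ask the water company and the sequencing facility which strains they actually used on the relevant dates. Simultaneous manual handling of ATCC 14028 raises the plausibility of contamination, while its absence from both makes contamination unlikely.

3. Go beyond the allele profiles. Remove contaminating DNA and sequencing controls, then compare whole assemblies with the reference and other cluster members. Engineered transposons or markers indicate laboratory origin. Newly gained natural plasmids or prophages favour time outside, without proving it. Expect most genomes to have neither, whatever their source.

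4. Look up the sources, dates and places of matching database entries, and confirm the important ones with their submitters. Recovery by independent laboratories that do not use the strain supports real circulation.

5. Investigate livestock, sewage, teaching laboratories and biological waste transport near each site. The match alone neither implicates the university nor connects your two sites.

6. Reculture any retained original material or, better, set fresh swabs and send them to an independent laboratory that uses another control. A repeat recovery is strong evidence, although a negative is weak in flowing water. Retyping your existing isolates cannot exclude contamination during enrichment.

Report that this lineage is found both in laboratory stocks and in the field, and show how much the three affect your map. Exclude one only if independent evidence points to contamination.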